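A hasty reader would blame a bad protein preparation when CORVET, a yeast complex that links membranes, fails to join artificial vesicles. Yet a recipe borrowed from its relative HOPS supplies too little of one signalling lipid, and CORVET needs several times more.

Neurons can be misjudged too. Stripes of a guidance protein that repel one population seem to mean nothing to another, until a roughly fivefold heavier coating makes it collect there. Both tests inherit their settings from a more responsive subject.

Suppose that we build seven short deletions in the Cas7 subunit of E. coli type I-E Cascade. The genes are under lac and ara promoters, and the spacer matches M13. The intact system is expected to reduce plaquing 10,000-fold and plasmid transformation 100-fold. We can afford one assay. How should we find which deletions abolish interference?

The tempting guide is the intact system's performance, but a large response at the top says nothing about where detection stops at the bottom. The parent stands where HOPS and the repelled neurons did, and a damaged Cascade, judged on its terms, could be declared dead.

Which assay hides weakness has to be learned by experiment. On limited evidence, it is the plaque assay, despite its larger effect, probably because repeated infection swamps partial defence. The remedy is thus a choice of readout rather than of dose.

Choose transformation. Induce with 1 mM each of IPTG and arabinose before making three competent batches. Electroporate about 10 ng of empty, target and first-position seed-mismatch plasmids separately, including parent and no-spacer strains. Any repeatable, target-specific reduction beyond the no-spacer baseline shows that the deletion has not abolished interference.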